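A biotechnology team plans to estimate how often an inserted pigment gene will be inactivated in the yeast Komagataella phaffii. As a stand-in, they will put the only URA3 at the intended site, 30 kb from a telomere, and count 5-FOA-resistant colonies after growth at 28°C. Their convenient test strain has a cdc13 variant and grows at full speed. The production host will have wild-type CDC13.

**1. Why must they first compare both hosts with URA3 at the same site at 28°C?**

The test strain could overstate the production host's mutation rate. In baker's yeast, defective Cdc13 capping can expose single-stranded DNA tens of kilobases from an end and raise mutation severalfold without slowing growth. This may or may not carry over to Komagataella, so full-speed growth is no substitute for the comparison.

**2. How do they obtain comparable rates?**

They plate dilutions of a dozen or more independent colonies per host on rich and 5-FOA media. With f as the mutant fraction and N as cells per colony, they solve μ = f/ln(Nμ) and compare medians with 95% confidence intervals.

**3. Which rate belongs in the stability forecast?**

If the hosts agree, either will serve. If the variant is higher, matched reporters farther inward can help distinguish a telomeric effect, which fades, from a general mutator, which stays level. In that case, they should base the forecast on the wild-type host's rate at the intended insertion site.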